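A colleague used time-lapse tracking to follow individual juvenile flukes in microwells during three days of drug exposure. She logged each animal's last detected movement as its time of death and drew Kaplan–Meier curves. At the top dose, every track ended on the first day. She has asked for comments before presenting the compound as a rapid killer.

Treating the last movement as death is common, but a tracker records the onset of paralysis identically. Even days of stillness at about a thousand times the motility IC50 can leave juveniles alive.

Relabel these curves "time to immobilisation" and leave survival undetermined. To test rapid killing, stain parallel groups on each day with fluorescein diacetate and propidium iodide, alongside live and killed controls. Count green-only animals as viable and red-only animals as dead, and report viability as 100 × viable / examined. Claim killing only where the stain shows it.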